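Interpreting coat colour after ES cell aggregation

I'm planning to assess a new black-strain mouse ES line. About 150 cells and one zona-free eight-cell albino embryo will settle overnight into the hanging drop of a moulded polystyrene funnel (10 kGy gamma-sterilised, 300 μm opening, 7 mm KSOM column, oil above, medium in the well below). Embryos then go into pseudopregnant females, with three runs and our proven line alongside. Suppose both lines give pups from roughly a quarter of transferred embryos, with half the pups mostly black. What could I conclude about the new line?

Conventional aggregation uses small depressions in culture-grade polystyrene under oil. It relies on non-toxic plastic, stable osmolality and adequate gas exchange. A newly moulded, irradiated funnel could release harmful residues, and a tiny exposed drop could evaporate. Here, though, the drop is continuous with a 7 mm column of medium, covered by oil and humidified from below, while the embryo lies beside a gas interface. Harm large enough to spoil the comparison would show as poor births with both lines. Pups from a quarter of transfers is a reasonable yield for manipulated embryos, so serious toxicity is unlikely, although that figure omits any losses before transfer.

The coat readout relies on donor pigment being visible against the host, which black ES cells and albino embryos provide. Its limitation is that it reports on melanocytes. A mostly black coat usually indicates substantial contribution to the embryo, but a line with a chromosomal abnormality can colour coats well and still fail to make sperm. That happens often enough to keep germline competence a separate question.

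The supported conclusion is that the new line incorporates into embryos, permits development to term and produces high-contribution coat chimaeras about as efficiently as the proven line under these conditions, at roughly one mostly black pup per eight embryos transferred. It is a good candidate for breeding, though the pups are not shown to be wholly ES-derived. Assuming the line is XY, mating the strongest male chimaeras to albino females and obtaining pigmented offspring would establish germline transmission.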